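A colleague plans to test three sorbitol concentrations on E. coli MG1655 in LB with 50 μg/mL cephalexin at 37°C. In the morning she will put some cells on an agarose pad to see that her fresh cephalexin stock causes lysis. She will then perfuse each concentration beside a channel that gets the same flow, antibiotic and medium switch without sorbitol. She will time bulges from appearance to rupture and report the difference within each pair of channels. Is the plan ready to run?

The pad in this plan answers only a yes-or-no question about the drug stock. No lifetime measured on it enters the comparison.

That matters because, in this strain and under these conditions, bulges last longer on average under perfusion than on pads, even with nothing protective in the medium. The likely reason is that flow detaches some bulges, which can then persist without growing. Had she intended to subtract a pad lifetime from her perfused sorbitol lifetimes, she would have credited the sorbitol with the device's effect as well as its own.

Each of her concentrations, however, already has a partner channel sharing the device, flow rate, cephalexin and medium switch. Whatever the device adds is present on both sides, so the delay beyond the partner channel can be assigned to sorbitol. Seeing cells burst on a pad is also a perfectly good way to confirm that the stock works.

She should check the stock, run the paired channels and analyse the differences exactly as proposed.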